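"The protein is harmless" is the tempting verdict when bacteria expressing it grow like empty-vector controls. But adding the inducer anhydrotetracycline at inoculation can slow those controls too, for unknown reasons. Whenever a reference is impaired, real inhibition looks smaller beside it.

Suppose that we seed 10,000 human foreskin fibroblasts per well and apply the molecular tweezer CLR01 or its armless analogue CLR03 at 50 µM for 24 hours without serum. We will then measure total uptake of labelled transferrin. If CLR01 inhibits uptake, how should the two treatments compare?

CLR03, like the induced empty vector, is trusted to leave cells healthy, and total uptake depends on that health just as growth does. Under these conditions, CLR03 lowers MTT viability above 16.7 µM, although CLR01 does not at 50 µM. Expect the control signal to fall too, making inhibition seem weak or nonspecific. The bacterial remedy is later induction, but here you must adjust the dose.

1. Titrate both compounds under assay conditions, measuring MTT signal and counting nuclei.
2. Give each its own ceiling at 90% of vehicle viability. Until then, keep CLR03 at or below 16.7 µM.
3. Test specificity at matched, tolerated doses, such as 5 and 15 µM.
4. Compare 50 µM CLR01 with vehicle. If inhibition appears only there, report its dependence on binding as untested.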